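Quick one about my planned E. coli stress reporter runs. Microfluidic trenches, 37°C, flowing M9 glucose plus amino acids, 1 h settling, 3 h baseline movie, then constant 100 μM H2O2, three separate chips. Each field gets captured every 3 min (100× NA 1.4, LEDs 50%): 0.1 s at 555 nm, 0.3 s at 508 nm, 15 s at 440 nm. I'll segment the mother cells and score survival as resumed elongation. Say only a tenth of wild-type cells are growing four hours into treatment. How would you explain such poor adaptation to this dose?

Consider what a mother cell experiences before any peroxide arrives. Every three minutes it receives 15 seconds of 440 nm light through a high-aperture objective, adding up to 15 minutes during baseline and 35 minutes by your scoring time. Flavins and porphyrins absorb blue light and generate reactive oxygen species, and light can also inactivate the haem catalase needed for adaptation. Your other two exposures are minor by comparison. Irradiance would have to be unusually low for this to be harmless, whereas half-power LEDs at 100× typically deliver roughly watts to tens of watts per square centimetre.

Could continuously replenished peroxide be enough alone? At 100 μM, wild-type cells normally slow down, induce KatG and AhpCF through OxyR, and recover within roughly an hour. Mothers are also shielded by cells nearer the trench opening, so 90% failure is implausible.

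I would attribute the poor recovery mainly to 440 nm phototoxicity compounding the peroxide stress. Check whether 15 s was meant to be 0.15 s, and cut it to around 0.1 s. Then compare original, shortened and no-blue exposures in separated fields, with and without peroxide. I expect slowing baseline growth under the long exposure and recovery of most mothers under the short one.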